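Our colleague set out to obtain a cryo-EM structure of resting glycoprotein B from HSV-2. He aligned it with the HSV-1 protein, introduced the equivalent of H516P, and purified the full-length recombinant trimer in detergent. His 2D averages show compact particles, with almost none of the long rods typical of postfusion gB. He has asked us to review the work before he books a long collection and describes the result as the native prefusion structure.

Borrowing a stabilizing proline is routine, but the absence of rods does not show that these trimers are closed. In HSV-1 gB, the central helix is straight at both ends of the fusion pathway and kinks in the primed state between them. H516P traps that open state, probably by making both straight forms less favorable. So close a relative is likely to behave similarly. We recommend the following work before the long collection.

First, and most importantly, he should remove the proline. He should clone the wild-type region corresponding to HSV-1 residues 31–904 after a signal peptide and an N-terminal affinity tag, express it in human suspension cells, and solubilize it with DDM/CHS at pH 8. For HSV-1, one can expect about four closed trimers in five without any stabilizer.

Second, he should preserve the membrane-proximal region, which restrains the fusion loops, and the counterpart of the tethering helix at 90–105, which joins adjacent protomers. This helix appears conserved in human alphaherpesviruses. Beta- and gammaherpesviruses seem to lack it and may still need stabilization.

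Third, if a uniform sample is required, he should transfer S392C/A527C by alignment, with no proline. This fastens domain II to the central helix in the closed arrangement, while slightly deforming the 392 loop. The equivalent of Q532C is unsuitable because the loop moves toward it on opening.

Fourth, he should split the compact particles by 3D classification and report each state's share. Closed classes have a sealed top and tightly packed straight helices. Primed classes have a split top, bent helix tips and a poorly ordered tether.

Finally, every variant needs a structural comparison with wild type, ideally virion-derived, because antibodies may recognize both states.

The evidence is limited and concerns HSV-1 in detergent, so his own classification must establish whether it transfers. Aggregated postfusion trimers may escape those counts.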